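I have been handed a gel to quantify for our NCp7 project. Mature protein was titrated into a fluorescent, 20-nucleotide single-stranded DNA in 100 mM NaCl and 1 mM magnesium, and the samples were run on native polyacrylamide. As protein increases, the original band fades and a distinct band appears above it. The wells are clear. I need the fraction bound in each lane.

With NCp7, I should consider whether any bound DNA could be running ahead of the free band. That happens with dilute single-stranded circles thousands of nucleotides long, in magnesium and near saturation. The protein gathers a large, loose coil into a small particle, and the change in size outweighs the added mass and lost charge.

This probe is only 20 nucleotides long. It has no large coil to collapse, so adding a basic protein should simply slow it. The upper band is the complex, and ordinary scoring applies.

I will draw boxes around the free and shifted bands, make sure that the detector was not saturated, and subtract local background from each. Fraction bound is then shifted signal divided by the sum of shifted and free signal. The lane without protein fixes the free position and shows whether anything was already present at the height of the complex. I will plot those fractions against protein concentration and send back the curve with the annotated image.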